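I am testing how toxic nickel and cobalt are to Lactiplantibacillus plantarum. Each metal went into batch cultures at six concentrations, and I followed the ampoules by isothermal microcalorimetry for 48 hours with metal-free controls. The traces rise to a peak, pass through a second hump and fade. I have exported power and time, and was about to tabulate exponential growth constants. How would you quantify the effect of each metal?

Replot power P against cumulative heat H, and compare each hump with its control counterpart on both maximal rate and apparent nutrient affinity. A metal can spare your growth constant while strongly altering the second phase, or shift these two properties so that they cancel.

Treat the humps as consecutive segments, without resetting H, and trim transitions and tails. Fit each with P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 is maximal rate, H0 is heat at nutrient exhaustion, and larger Hf means weaker affinity.

For every dose and phase, plot y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose). Distance from (0.5, 0.5) measures the metal's effect. A vertical drop shows lost maximal rate, a path toward the origin shows lost affinity, and a horizontal path shows compensation. Report both coordinates, and attach a phase and quantity to any IC50.

Refit over different ranges, since second phases can be less stable. You can separate r0 from Hf only when the peak lies clearly beyond H0/2.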